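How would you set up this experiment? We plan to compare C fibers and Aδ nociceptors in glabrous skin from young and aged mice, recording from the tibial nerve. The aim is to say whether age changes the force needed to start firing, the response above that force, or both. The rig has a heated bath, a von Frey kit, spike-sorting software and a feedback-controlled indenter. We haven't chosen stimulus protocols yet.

Best answer: You're dividing an effect between two properties, so each needs a fair chance of showing a change. Whenever one is measured in big jumps and the other in small increments, the effect tends to be assigned to whichever was measured better.

The tempting arrangement is filaments for threshold and the indenter for firing. But filament forces typically jump by 50 to 150%, and hand application adds scatter. If aged fibers fired less, identical filament medians could conceal a real threshold rise, and you would wrongly report that age acts only above threshold.

Use the indenter for both jobs. It probably detects threshold shifts better, though a direct comparison is lacking. Center it on the most sensitive spot and ramp continuously from 0 to 100 mN over 10 seconds, adjusting in pilots before settling on one rate and tip for both ages. Record the force at the first evoked spike, and count silent fibers as having thresholds above the maximum. Measure firing separately with 10-second steps from 2 to 150 mN. For each fiber class, report the aged-to-young threshold ratio with a confidence interval, and describe threshold as unchanged only if that interval leaves no room for a meaningful shift.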